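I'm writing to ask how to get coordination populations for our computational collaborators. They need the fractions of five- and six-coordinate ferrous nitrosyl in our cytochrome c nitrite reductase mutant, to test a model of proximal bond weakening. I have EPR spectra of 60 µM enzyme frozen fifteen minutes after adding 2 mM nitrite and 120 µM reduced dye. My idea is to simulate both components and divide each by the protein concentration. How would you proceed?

First establish how much of the protein those spectra represent. Integrate twice against Cu-EDTA, using nonsaturating spectra near 100 K. If your mutant releases NO, turnover will have consumed the dye, and half or more of the sites may be missing from your fit. Fifteen minutes is also early. Mutants can take over an hour, apparently because reduction is pulled along by the very ligand loss you want to model.

If the count is low, remake the anaerobic mixture and split it after 30 minutes. Freeze one half. To the other, add 30 equivalents of the NO donor diethylamine NONOate from alkaline stock, cap it, and freeze after 60 more minutes. The surplus NO refills sites as they empty and should bring you near one spin per active site. Confirm that, since these conditions are not optimized for every mutant.

Then simulate both components in each half. Donor can shift their proportions, so send your collaborators both sets of fractions with their occupancies, and explain that the five-coordinate form may be off the catalytic pathway.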